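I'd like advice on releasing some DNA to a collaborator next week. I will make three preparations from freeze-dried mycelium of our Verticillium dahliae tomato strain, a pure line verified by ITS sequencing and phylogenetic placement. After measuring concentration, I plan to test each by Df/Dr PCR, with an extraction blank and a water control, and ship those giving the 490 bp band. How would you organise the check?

Run the three preparations and both blanks together, just as you propose. The expected band with clean blanks is sufficient here.

I would ask for more if you were naming fresh field isolates. Cultured Gibellulopsis nigrescens can also give 490 bp with Df/Dr, an effect of undetermined cause known from one laboratory. For an unknown whose name mattered, I would add that species as a control and confirm the identification with an ITS tree. Your mycelium comes from a pure line that has already been placed by sequence, so there is no open choice between those fungi, and making new extracts does not create one.

Carry the extraction blank through the same steps as the mycelium, use one master mix for all the reactions, and load a ladder on the gel. If a blank amplifies, track down the contamination and repeat the check. If a preparation fails to amplify, hold it back and retest or remake it. Ship every preparation that gives the band while both blanks remain empty, with no further sequencing.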